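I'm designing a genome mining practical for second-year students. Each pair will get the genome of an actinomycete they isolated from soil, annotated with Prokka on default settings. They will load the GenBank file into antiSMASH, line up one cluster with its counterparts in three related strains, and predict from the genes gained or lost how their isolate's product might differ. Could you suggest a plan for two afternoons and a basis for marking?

Change the input files first. Default Prokka removes any coding sequence overlapping a predicted RNA, even a tRNA on the other strand, and antiSMASH carries that omission forward. A pair could write a well-argued prediction about the loss of an enzyme whose gene their isolate still has.

Before class, run every isolate and every reference strain from unannotated DNA:

`antismash --taxon bacteria --genefinding-tool prodigal --output-dir pair01 pair01.fasta`

Include the references because downloaded annotations can have the same holes.

On the first afternoon, have students match genes by protein similarity and order, then search for each apparently absent gene with tblastn.

On the second, let them run their Prokka file too and compare the two gene lists by coordinates, looking closely around tRNAs. The class may or may not turn up a discrepancy, so don't make marks depend on finding one. A gene with close homologues that appears only in the FASTA run counts as present, with the conflict noted.

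Award the prediction marks for arguments built on the FASTA runs and on confirmed absences.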